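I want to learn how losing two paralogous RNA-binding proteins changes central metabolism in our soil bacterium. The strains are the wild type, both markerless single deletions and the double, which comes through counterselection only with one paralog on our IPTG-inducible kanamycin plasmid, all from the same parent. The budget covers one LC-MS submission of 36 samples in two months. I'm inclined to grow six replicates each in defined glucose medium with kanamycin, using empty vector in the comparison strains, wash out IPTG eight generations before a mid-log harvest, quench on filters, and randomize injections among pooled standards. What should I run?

Before designing around a lethal combination, I should consider what else would make a deletion hard to recover. Recombination can resolve mostly toward wild type, and a mildly impaired mutant can be outgrown. I can't distinguish those from essentiality yet, but I can see whether the existing double survives losing its plasmid. A true null would spare me the risk that residual protein hides the metabolic change.

I'll spend the first week passaging it with no kanamycin or IPTG and screening colonies for lost resistance, beside an empty-vector strain to show the ordinary rate of loss. Candidates will get PCR and genome sequencing against their ancestors, to confirm the genotype and look for suppressors.

Given a verified null that grows in the defined medium, I'll run it with plasmid-free wild type and singles, omitting antibiotic and inducer. Six filter-quenched, mid-log replicates each make 24 samples, with room for pooled standards. If the plasmid won't go, or cured cells are very sick or suppressed, I'll return to washout and measure how much protein remains.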